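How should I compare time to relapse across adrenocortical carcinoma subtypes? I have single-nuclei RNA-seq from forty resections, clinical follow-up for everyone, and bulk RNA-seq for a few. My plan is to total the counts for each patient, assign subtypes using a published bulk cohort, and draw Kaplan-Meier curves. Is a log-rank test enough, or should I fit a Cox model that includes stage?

Use Cox if you have enough relapses to adjust for stage, but fix the labels first. Recovered nuclei need not mirror bulk RNA composition, so normal cells in your totals can move patients onto the wrong curve. Select neoplastic nuclei using markers and inferred copy number, sum only their raw counts, and align those profiles to the reference before assigning subtypes. Leave out calls that flip on resampling. Reports on this are mixed, and it may fail for mainly stromal or immune subtypes, so check both kinds of total against your bulk pairs.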